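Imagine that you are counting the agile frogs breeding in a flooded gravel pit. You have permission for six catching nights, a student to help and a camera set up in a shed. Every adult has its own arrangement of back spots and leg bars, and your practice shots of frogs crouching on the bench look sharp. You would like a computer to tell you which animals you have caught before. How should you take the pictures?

Most of you would dry the frog and find some shade. But every bump and muscle still casts a little shadow, which the computer treats as pattern, and that crouch hides the leg bars.

So put the frog underwater, where most of the shine and shadow disappears. Rinse it first, then use a plain dish of clean, amphibian-safe water, just deep enough to cover it. Your student holds its ankles, dips it briefly and eases the legs backwards, leaving them slightly bent, untwisted and uncovered. Block direct light, let the surface settle and shoot straight down without flash.

Why hold it? A swimming frog changes pose, so expect roughly one true match in five to miss first place. If you are alone or the animal is fragile, let it swim and inspect at least ten candidates, which should find about nine matches in ten.

This advice rests on limited indoor work within breeding seasons. Run some verified recaptures through your own full catalogue and see where they rank.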